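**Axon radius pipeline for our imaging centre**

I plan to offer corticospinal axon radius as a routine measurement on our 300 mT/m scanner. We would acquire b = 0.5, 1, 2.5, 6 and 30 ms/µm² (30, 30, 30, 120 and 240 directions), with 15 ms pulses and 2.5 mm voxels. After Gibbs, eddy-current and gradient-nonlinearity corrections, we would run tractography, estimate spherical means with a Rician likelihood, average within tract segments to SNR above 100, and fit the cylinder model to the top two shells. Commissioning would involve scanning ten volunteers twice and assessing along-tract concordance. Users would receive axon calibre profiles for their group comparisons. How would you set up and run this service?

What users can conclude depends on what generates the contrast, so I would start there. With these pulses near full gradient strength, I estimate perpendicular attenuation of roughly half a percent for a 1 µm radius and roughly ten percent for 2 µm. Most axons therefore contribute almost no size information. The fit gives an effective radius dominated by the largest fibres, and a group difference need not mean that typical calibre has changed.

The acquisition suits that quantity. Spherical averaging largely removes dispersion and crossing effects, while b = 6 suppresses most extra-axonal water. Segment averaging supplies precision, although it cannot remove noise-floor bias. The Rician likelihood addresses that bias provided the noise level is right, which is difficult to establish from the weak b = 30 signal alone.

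The low-b images can supply that noise level. My larger concern is that two spherical means determine an amplitude and a radius exactly, so the fit cannot reveal a wrong model. Nor can rescanning, because non-axonal signal would repeat too. Does averaging discard anything that could test it? With 120 and 240 directions, both shells also give second-order harmonics, whose norm is the spherical variance. Fibre alignment cancels between shells, leaving a second radius estimate that must match the first if one cylindrical compartment produces both. Round somas drop out of this estimate, but unevenly oriented glial processes need not, so I would not treat it as glia-free.

I would keep the acquisition and rescans, and compute both radii in coherent segments, taking parallel diffusivity from the shells up to b = 6. Commissioning should require no systematic offset, with agreement between estimators approaching that between scans. If a gap persists beyond what simulated noise or plausible diffusivities explain, users should receive both as effective MR radii, not attributable solely to axons. Agreement would support the model without proving it.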